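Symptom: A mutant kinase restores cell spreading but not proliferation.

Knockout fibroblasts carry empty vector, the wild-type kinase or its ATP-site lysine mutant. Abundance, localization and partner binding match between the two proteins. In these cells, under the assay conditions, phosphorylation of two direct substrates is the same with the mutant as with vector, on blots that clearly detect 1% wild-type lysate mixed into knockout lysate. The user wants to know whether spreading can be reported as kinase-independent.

The telling detail is that the mutant matches empty vector on blots able to see one hundredth of the normal signal. It has already been shown to be inactive in this system, so the ordinary reading applies.

Split rescue misleads when a supposedly dead enzyme is partly active. LKB1 K78I, for example, reportedly retains about 10% activity and can bring back transcription and anti-PD-1 sensitivity while appearing null for tumor growth. Its rescue suggests a low activity requirement, and testing independence takes an inactive allele such as D194A, whose expression profile resembles the knockout. That behavior cannot be assumed for every lysine mutant, and your measurements answer the concern. You do not need another allele.

Complete the analysis as follows.

1. Confirm that wild type clearly differs from vector for both spreading and proliferation. A small difference would make the next calculation unstable.

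2. Calculate (mutant − vector)/(wild type − vector) for cell area, and then for proliferation rate. Estimate uncertainty from independent experiments, since cells in one dish are not independent replicates.

3. Interpret a spreading value near one as support for a kinase-independent function. If the value is clearly between zero and one, report that part of the effect persists without catalysis.

4. Interpret a proliferation value near zero as kinase dependence. The mutant's normal abundance, location and binding make structural damage an unlikely reason for its failure.

5. Show the substrate blots and the lysate dilution beside the phenotypes, and give the detection limit in the legend so that readers can see why the allele counts as inactive.

There is no fault to fix. Report that the protein supports spreading without detectable kinase activity, whereas its effect on proliferation requires catalysis.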